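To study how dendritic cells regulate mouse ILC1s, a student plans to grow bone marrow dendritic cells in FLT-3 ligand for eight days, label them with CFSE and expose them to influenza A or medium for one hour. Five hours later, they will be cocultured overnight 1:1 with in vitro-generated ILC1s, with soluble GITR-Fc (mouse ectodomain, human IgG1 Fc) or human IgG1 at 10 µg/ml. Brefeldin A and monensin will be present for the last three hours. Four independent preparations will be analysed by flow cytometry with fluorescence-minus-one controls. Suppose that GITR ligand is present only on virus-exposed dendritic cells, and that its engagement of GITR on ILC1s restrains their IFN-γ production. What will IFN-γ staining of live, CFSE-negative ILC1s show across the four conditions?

The direction of the result depends on what GITR-Fc binds. It is a soluble receptor, so it covers GITR ligand on dendritic cells and keeps it from engaging GITR on ILC1s. Under your assumptions, it releases a brake that exists only in virus-exposed cultures. Those dendritic cells should also supply activating cytokines, such as IL-12 and type I interferon.

If the experiment misled you despite clean controls, the likeliest hidden step would be an action of GITR-Fc on the dendritic cells themselves. Binding could signal backwards through the ligand or cluster Fc on their surface, and free human IgG1 reproduces neither. To reverse the result, however, this would have to suppress their activating output by more than blockade relieves the ILC1s. They have already been responding to virus for about six hours, and nothing here suggests such strong suppression. It limits proof of mechanism more than it changes the prediction.

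Incomplete blockade would also be invisible to the controls and could hide the increase. But 10 µg/ml is roughly 100 nM dimer, a large excess over the cellular ligand, and it is present from the start of coculture. Partial blockade would more likely shrink the difference than erase it.

You should see low, similar IFN-γ staining with medium-treated dendritic cells, whether IgG1 or GITR-Fc is added, because there is neither a strong stimulus nor ligand to block. Virus-exposed dendritic cells with IgG1 should raise IFN-γ to an intermediate level, reflecting activation under GITR restraint. Virus-exposed dendritic cells with GITR-Fc should give the highest percentage of positive ILC1s, and possibly brighter staining per cell. The informative result is that GITR-Fc increases IFN-γ only in the virus-exposed pair.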